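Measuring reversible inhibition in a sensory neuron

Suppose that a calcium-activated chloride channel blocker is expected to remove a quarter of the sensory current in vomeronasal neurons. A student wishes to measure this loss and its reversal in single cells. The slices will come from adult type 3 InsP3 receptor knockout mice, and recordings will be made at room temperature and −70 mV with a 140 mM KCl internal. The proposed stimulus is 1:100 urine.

Urine supplies only about 3 pA here, leaving less than 1 pA to lose and regain. Responsive apical neurons give several hundred picoamperes to 10 nM 17β-estradiol 3,17-disulfate (E1050), making it the more promising stimulus for this test. First apply vehicle and about five E1050 pulses to establish whether responders are common enough and their currents repeatable. Amplitude varies widely among cells, so calculate block as 1 − I(drug)/I(control) within each one. Once controls hold steady, apply the blocker against E1050 and follow recovery in the same neuron.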